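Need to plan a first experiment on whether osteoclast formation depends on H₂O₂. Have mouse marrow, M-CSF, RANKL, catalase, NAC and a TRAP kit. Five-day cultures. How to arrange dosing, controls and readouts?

Make a catalase titration your main test, with NAC as supporting evidence because it isn't specific for H₂O₂.

1. Culture marrow overnight, then expand the nonadherent cells for three days in α-MEM with 10% FBS and 30 ng/mL M-CSF.
2. Seed 10,000 cells per well in 96-well plates, in triplicate. Start your five days with 30 ng/mL M-CSF and 50 to 100 ng/mL RANKL.
3. Add catalase (100, 500 or 2,000 U/mL) or fresh, neutralised NAC (1, 3 or 10 mM) an hour before RANKL. Renew everything on days two and four.
4. Include M-CSF alone, RANKL plus vehicle, RANKL plus heat-inactivated catalase, and each top dose without RANKL. Use low-endotoxin, thymol-free catalase, since contaminants can block differentiation.
5. Count TRAP-positive cells with at least three nuclei, blinded, and measure viability in parallel wells. Watch from day four, as osteoclasts die soon after fusing. Repeat with three mice.

Fewer osteoclasts with active catalase, but not inactivated enzyme, supports a role for H₂O₂ if viability holds. A negative result doesn't exclude one, because catalase stays mostly outside cells and the pyruvate in α-MEM already scavenges peroxide. If only NAC works, try PEG-catalase next to reach the intracellular pool.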